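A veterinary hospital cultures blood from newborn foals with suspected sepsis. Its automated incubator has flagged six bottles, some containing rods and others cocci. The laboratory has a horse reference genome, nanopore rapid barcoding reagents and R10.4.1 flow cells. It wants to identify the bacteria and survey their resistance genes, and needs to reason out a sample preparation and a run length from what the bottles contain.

Each bottle starts with many horse cells and few bacteria. Only the bacteria multiply, and the alarm sounds once they are abundant. In human cultures this leaves a host fraction h of roughly 0.3–0.4. The same reasoning should apply to foals, although their value needs measuring.

If a barcode produces B bases per hour, a single organism with genome size G reaches coverage B(1−h)t/G after t hours. The 25× needed for resistance genes therefore takes t = 25G/[B(1−h)].

Eliminating horse DNA speeds this up by 1/(1−h), around 1.6-fold, provided B holds steady. However, depletion can leave impure DNA that kills pores. If B collapses, no sample reaches its target. The preparation should therefore favor purity.

1. Collect 1–1.5 mL of broth within about a day of the alarm.
2. Feed it directly into the QIAamp BiOstic Bacteremia kit, which pellets cells, beats them with beads and strips inhibitors. Do no spinning, washing or selective lysis first.
3. Obtain a fluorometric concentration and both purity ratios.
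4. Require A260/230 of at least 2.2 and A260/280 of at least 1.8. Give failures a 1.8× AMPure XP cleanup, and withhold any that fail again.
5. Barcode 200 ng apiece, with up to about 12 samples per flow cell.
6. Sequence without adaptive sampling, whose benefit is brief. Subtract reads matching the horse genome, just as human reads are subtracted for human patients.

As a starting estimate, t is 7–8 hours for staphylococci and 15–20 hours for Enterobacterales.

These times and empirical thresholds come from human work, so treat the first run as a pilot. Include negative controls, follow pore survival, and confirm results by culture and susceptibility testing. Calculate h as horse bases divided by total bases. Only if it limits coverage should you try depletion, splitting samples across separate flow cells and judging by microbial bases per hour.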